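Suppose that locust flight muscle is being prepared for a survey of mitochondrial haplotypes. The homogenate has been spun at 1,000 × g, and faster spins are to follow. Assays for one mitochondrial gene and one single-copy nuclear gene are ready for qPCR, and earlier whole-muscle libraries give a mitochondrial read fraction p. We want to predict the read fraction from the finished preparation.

A hasty prediction would count the next pellet as enriched simply because mitochondria sediment into it. Reads, however, depend on everything that sediments.

Let a pellet capture fractions m of the mitochondrial DNA and n of the nuclear DNA. Its mitochondrial share is mp/[mp + n(1 − p)]. Writing E = m/n gives Ep/(1 − p + Ep), which exceeds p only when m exceeds n.

Each PCR cycle ideally doubles the product, so with ΔCt = Ct(nuclear) − Ct(mitochondrial), E = 2^(ΔCt of pellet − ΔCt of homogenate).

In moth thorax, nuclear DNA lingers after 1,000 × g and sediments at 6,000 × g, leaving that pellet with E around one or possibly lower. Removing it makes n tiny for any later pellet, while useful mitochondria remain suspended. Hence we should reject the intermediate pellet and collect from its supernatant at 13,000 × g.

Locust recoveries cannot be deduced from one moth species. Measure final E after intermediate forces of 2,000, 4,000, 6,000 and 8,000 × g, maximize it subject to adequate yield, and test the prediction with pilot reads.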